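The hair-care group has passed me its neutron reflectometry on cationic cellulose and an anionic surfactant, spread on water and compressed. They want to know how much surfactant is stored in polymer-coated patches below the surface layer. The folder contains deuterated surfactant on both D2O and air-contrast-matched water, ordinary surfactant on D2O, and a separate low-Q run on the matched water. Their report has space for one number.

Before supplying one number, I need to check that these are structurally the same film. Isotopic composition can alter coverage below a monolayer, even from around two fifths to nothing detectable. Whether cellulose behaves that way, or in which direction, is unknown, and two matching curves would not vouch for the remaining one.

First I will calculate each curve from no patches to generous coverage. My patch-free model loses the coating polymer too, since that is mainly what neutrons see of deuterated patches in D2O.

Then I will run two fits. One ties everything. The other ties thicknesses and the monolayer, including its bound polymer and equal moles of heads and chains, but lets patch surfactant and coating fractions vary by contrast down to zero. Unless the second is clearly better, the first stands.

I will check Γ = Σφd/(N_A V), using surfactant fraction, layer thickness, Avogadro's number and molecular volume, against the run at 0.01–0.03 Å⁻¹. That validates only that composition. If coverages differ, I will list each and request fresh films and ellipsometry.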